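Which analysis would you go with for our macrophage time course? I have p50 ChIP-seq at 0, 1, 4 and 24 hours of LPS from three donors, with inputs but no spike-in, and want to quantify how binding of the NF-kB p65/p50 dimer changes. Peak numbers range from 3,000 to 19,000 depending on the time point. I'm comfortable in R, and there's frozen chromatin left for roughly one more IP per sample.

I would use csaw and edgeR on one common set of regions, and spend the remaining chromatin on p65 ChIP. p50 also forms homodimers, which bind in resting cells and accumulate after prolonged LPS, so p50 alone cannot quantify p65/p50.

1. Validate the p65 antibody on fresh LPS-treated cells by qPCR at NFKBIA and CXCL8, then process all twelve samples together. A spike-in is worthwhile here if you can add it in a fixed ratio to chromatin.
2. Merge peaks found in at least two donors at any time point, for either factor, remove blacklisted regions, and count reads in every sample. Peak numbers themselves depend heavily on depth and IP quality.
3. Without a spike-in, calculate TMM factors from 10 kb background bins, because normalising on peaks would erase a real global increase. This cannot correct IP efficiency, so check that the fraction of reads in peaks agrees across donors.
4. Fit each factor separately with ~ donor + time, using quasi-likelihood tests at 5% FDR, then cluster the changing sites.
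5. Treat sites gaining both factors as likely p65/p50, and p50 sites without p65 as candidate homodimers, especially at 24 hours. Compare trajectories, since signal heights differ between antibodies.

Proving that both occupy the same DNA would take re-ChIP on fresh material. If the p65 IP fails, report your results as p50 occupancy.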